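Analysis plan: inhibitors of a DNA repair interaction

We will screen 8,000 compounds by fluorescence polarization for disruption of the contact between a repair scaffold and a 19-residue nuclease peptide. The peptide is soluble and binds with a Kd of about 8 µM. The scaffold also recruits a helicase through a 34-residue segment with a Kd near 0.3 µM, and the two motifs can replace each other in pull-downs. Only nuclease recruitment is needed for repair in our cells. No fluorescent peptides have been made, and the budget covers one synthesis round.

Tracer selection. We will put fluorescein on the helicase segment, retaining all 34 residues, and order the nuclease peptide unlabeled. Their interchangeable motifs point to a common site, and the tracer only has to report occupancy of that site. A labeled nuclease peptide would be about 11% bound at 1 µM scaffold. Adding enough scaffold to compensate would consume our stock and make inhibitors look weaker. Labeling might also make the peptide insoluble. That risk is hard to predict, so a labeled version will be ordered only as an optional extra and given its own solubility test.

Tracer qualification. We will compare fluorescence before and after centrifugation, then determine Kd by titrating the isolated binding domain. Larger constructs could mask the site. Measurements will use the screening plates and final DMSO concentration.

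Working concentrations. Total protein will be P = Kd × f/(1 − f) + f × L, where L is total tracer and the bound fraction f is 0.5. If the measured Kd is 0.3 µM, then 0.05 µM tracer requires 0.325 µM protein.

Condition for proceeding. Unlabeled nuclease peptide will be titrated to about 160 µM, twenty times its expected inhibition constant. Screening will begin only if polarization falls sigmoidally toward the free-tracer value. This peptide will then be the positive control on every plate.

Affinity estimates. Inhibition constants will come from the full competitive equilibrium, because IC50 values overstate them. Calorimetry of both unlabeled peptides will check their ranking. Absolute values may differ between techniques, so the polarization curve will govern assay concentrations.

Confirmation and limits. A hit will count only if it also reduces nuclease binding in a pull-down. Displacement shows mutually exclusive binding without proving identical contacts. Hits may also block the helicase, and compounds selective for the nuclease may go undetected.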